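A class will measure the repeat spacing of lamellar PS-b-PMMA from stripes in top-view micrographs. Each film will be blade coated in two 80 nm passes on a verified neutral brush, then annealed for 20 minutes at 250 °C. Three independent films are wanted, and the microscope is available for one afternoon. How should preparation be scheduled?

Model answer: The usual fear is that the substrate will favour one block and lay the lamellae flat, but this brush is neutral.

The films are also built in stages, and a material that orders before its internal boundary heals can retain a structure chosen by the separate layers. That is probably why cylinder-forming PS-b-PMMA can orient differently in two coats and in one. To spoil this exercise, layering would have to turn the lamellae away from vertical and so remove the stripes.

However, on neutral substrates and with this anneal, PS-b-PMMA lamellae stand vertically by either route. The upper set may cross the lower, but the class needs only the spacing at the surface.

Prepare the three films beforehand, with two passes and the planned anneal for each. Spend the afternoon imaging several fields per film, extract the spacing by Fourier transform, and report the mean and spread of the three film averages.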